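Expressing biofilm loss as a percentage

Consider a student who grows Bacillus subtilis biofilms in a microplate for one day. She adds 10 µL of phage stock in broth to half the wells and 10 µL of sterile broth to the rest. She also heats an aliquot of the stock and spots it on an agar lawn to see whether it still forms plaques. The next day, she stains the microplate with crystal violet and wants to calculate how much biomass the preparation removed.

Percentages can mislead when the reference wells receive heat-inactivated stock, which may encourage biofilm and thereby hide stimulation or magnify removal. Laboratories report mixed findings on this, so anyone using such wells should check them, as a separate treatment, against plain medium.

Here, the heated aliquot went only onto agar. The reference wells received an equal volume of broth, so the ordinary calculation is correct. The student subtracts blanks, computes 100 × (control mean − treated mean)/control mean for each independent experiment, and reports the average with its spread.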